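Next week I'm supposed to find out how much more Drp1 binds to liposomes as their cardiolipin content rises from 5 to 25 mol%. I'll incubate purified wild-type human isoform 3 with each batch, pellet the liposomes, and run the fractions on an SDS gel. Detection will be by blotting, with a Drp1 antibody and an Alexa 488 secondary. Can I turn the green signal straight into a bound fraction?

Seeing Alexa 488, Drp1 and cardiolipin together makes me pause. When that dye is coupled as a maleimide to the purified protein's native cysteines, lipid-stimulated GTPase activity is essentially gone, and binding can be lost too. GFP on either end also impairs the enzyme. The details vary between labs, so if I were putting labeled Drp1 on membranes, I'd first check it alone for binding and stimulation.

But when does my dye arrive? It comes on an antibody, after the binding reaction is over and the protein has been denatured and transferred. The Drp1 that meets the liposomes carries nothing. The dye can't affect how much of it pelleted, so this is an ordinary quantitative blot.

I'll clear the protein stock by centrifugation, then incubate equal amounts with each liposome batch, holding total lipid, buffer, time and temperature constant. One sample will have no liposomes, to show how much Drp1 sediments by itself, and another will have DOPC-only liposomes as a baseline.

After ultracentrifugation, I'll take off each supernatant and resuspend its pellet to the same volume. Equal portions go into SDS sample buffer and onto neighboring lanes. Each gel also gets a dilution series of Drp1, so that I can stay in the linear range.

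Then I'll transfer to a low-fluorescence membrane, block, apply the primary antibody, wash, apply the secondary in the dark, wash again, and scan without saturating any band.

With background subtracted, the pelleted fraction is P/(P + S), where P and S are the pellet and supernatant signals. I'll correct for the sample without liposomes and plot the result against cardiolipin content across independent repeats.

So yes, the signal gives me the bound fraction, and I'll use the Alexa 488 secondary as planned.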